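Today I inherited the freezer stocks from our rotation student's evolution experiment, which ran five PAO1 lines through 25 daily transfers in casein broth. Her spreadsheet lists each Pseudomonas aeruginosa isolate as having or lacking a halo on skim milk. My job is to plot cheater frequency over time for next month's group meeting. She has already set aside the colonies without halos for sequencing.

Sequencing only those would leave the supposed cooperators unchecked. Mutants in rpoS make ordinary halos yet freeload on secreted aminopeptidase, so I could be misclassifying up to one isolate in four.

Before plotting, I'll replicate the whole collection, with controls, onto ammonium-free M9 containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen. Halo formers that barely grow or fail after 24 hours at 37°C join my provisional cheater total. Partial mutants can slip through, so some growers must also go into the sequencing, casein monocultures and competitions.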